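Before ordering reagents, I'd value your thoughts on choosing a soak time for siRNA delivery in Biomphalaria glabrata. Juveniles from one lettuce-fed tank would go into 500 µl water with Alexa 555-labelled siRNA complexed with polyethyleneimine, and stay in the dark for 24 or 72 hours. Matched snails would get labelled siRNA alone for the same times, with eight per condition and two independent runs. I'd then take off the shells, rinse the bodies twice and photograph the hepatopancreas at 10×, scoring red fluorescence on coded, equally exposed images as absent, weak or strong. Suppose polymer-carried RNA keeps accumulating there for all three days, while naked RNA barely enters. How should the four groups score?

Fluorescent siRNA uptake assays are most at home in cultured cells, which are thin, weakly pigmented and easily washed. They rely on low background and on the removal of external label. A snail digestive gland meets those conditions less well, since it contains pigment granules and food residues.

Could natural fluorescence imitate uptake? Lettuce-derived chlorophyll products emit mainly around 670 nm, largely outside a normal Alexa 555 bandpass filter, although other pigments may contribute some broad background. To erase the contrast, that background would have to rival the accumulated dye. To create a false contrast, it would have to be much greater with polymer. The snails share a tank and diet, and each time point has a matched naked-RNA group, so a modest common background is much more likely. One unlabelled snail per time point would help define "absent".

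Particles stuck to the body are another possibility, but the shell shields the gland during soaking, and shell removal and two rinses should leave too little to mimic strong glandular fluorescence.

Under the stated supposition, polymer-complexed siRNA should score strongest at 72 hours, mostly strong, and lower at 24 hours, probably weak. Naked siRNA should score absent, or at most faintly weak, at both times. Exposure should be set so that the 72-hour glands do not saturate. The 72-hour soak is the better choice for delivery to the gland, with silencing to be checked separately because the dye reports location only.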